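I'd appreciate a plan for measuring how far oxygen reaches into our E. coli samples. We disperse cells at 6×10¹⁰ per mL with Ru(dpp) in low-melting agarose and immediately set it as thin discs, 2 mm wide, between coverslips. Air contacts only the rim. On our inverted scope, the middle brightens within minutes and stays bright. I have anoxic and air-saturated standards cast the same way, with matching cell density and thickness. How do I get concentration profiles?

You can apply your calibration across each whole disc. The case that needs special handling is a dense liquid droplet, where swimmers lose motility in the anoxic centre and fall onto the coverslip. Their sediment dims the signal and imitates oxygen, so that region must be masked. Your cells are held in set agarose and cannot fall, whatever their oxygen supply. They keep the same distribution through the depth as the cells in your standards.

Start by removing the background from samples and standards. Divide each image by the air-saturated signal to obtain F, and do likewise with the anoxic standard to obtain F₀. For linear Stern–Volmer behaviour, the fraction of air saturation is (F₀/F − 1)/(F₀ − 1). An intermediate oxygen standard will show whether you need an empirical curve instead.

Then plot oxygen against distance from the rim, all the way to the centre, letting the edge take its measured value. Read the bright middle as oxygen depletion, and report the distance at which the profile approaches zero.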